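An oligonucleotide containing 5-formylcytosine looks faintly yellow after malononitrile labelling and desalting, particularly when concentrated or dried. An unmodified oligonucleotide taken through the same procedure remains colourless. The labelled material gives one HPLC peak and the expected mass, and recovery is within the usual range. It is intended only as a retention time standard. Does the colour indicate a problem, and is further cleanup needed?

No, a faint yellow colour is reasonable for this product, and it needs no further cleanup. Malononitrile condenses with 5fC to give a more conjugated adduct that absorbs in the near UV, and the tail of that absorption can look yellow in concentrated or dried material. The colourless control argues against reagent carryover, while the single peak, correct mass and normal recovery are ample evidence for a retention time standard.

Store it in small aliquots at -20 °C, protected from light. When you first use it, co-inject it with the unlabelled 5fC oligonucleotide to confirm that your gradient resolves them. If you have a diode array detector, save the spectrum too, since the adduct's longer wavelength absorbance helps identify the labelled peak in later samples.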